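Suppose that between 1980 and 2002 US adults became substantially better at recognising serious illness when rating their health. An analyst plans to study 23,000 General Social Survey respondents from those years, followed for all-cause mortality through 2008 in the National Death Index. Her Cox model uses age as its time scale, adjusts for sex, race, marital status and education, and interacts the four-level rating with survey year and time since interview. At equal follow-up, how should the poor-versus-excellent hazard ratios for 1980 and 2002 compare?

If people become better at recognising serious illness, more of those at high risk will report poor health and fewer will report excellent health. That widens the mortality gap between the two categories.

Unequal follow-up could imitate this, because ratings lose predictive power with time, and the 1980 respondents have 28 years of observation against six for those from 2002. However, her interaction with time since interview addresses that, provided it is flexible enough to capture an early decline.

Accidental deaths could also dilute the association, since ratings anticipate them poorly, and a falling share would lessen the dilution. But accidents account for only roughly one in twenty US deaths, and that share moved by around a percentage point over this period. This would probably shift the hazard ratio by a few percent at most, too little to imitate or conceal a substantial improvement in recognition.

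At equal follow-up, the poor-versus-excellent hazard ratio should therefore be larger for 2002 than for 1980, although the premise does not fix by how much. She should report the comparison within the first six years after interview, where both cohorts contribute data.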